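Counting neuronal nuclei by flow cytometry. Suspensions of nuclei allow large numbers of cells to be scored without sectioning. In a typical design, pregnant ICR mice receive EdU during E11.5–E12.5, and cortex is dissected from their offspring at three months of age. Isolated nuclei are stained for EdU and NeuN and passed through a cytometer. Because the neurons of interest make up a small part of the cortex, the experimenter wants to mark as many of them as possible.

The yield depends first on how many pups survive. Injecting 15 mg/kg every four hours promises more labeled nuclei, but at this stage nearly all offspring may be stillborn or abandoned, even though most tolerate that regimen a day earlier. Instead, give 15 mg/kg four times at six-hour intervals. This permits rearing and marks roughly five times as many subplate neurons as a single dose. Because the proportion surviving is not well defined, confirm that pilot litters are nursed, and only then measure double-positive nuclei as a fraction of all NeuN-positive nuclei.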